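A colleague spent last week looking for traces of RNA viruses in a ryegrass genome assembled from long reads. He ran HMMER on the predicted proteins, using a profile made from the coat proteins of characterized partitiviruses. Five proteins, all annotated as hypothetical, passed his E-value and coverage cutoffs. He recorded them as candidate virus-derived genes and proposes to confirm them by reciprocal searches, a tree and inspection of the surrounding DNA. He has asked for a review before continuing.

The approach is sound. Screens for RNA viral genes can go badly wrong when a profile's source alignment contains a nonviral family. The polymerase profiles PF05919 and PF00680, for example, have included reverse transcriptase relatives, so their hits need rescoring against separate viral polymerase and reverse transcriptase profiles. This search used coat proteins from characterized viruses. Those are not homologous to reverse transcriptases, so there is nothing to split, and he should continue as proposed.

1. He should inspect the five alignments to confirm that similarity extends through the coat protein and does not rest on a short, repetitive stretch.

2. He should search each candidate against a broad protein database and see whether its best characterized relatives are viral coat proteins. Matches to uncharacterized plant proteins are no reason for rejection, because those may be unlabelled viral insertions themselves.

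3. He should align the candidates with known coat proteins and the other close database matches, whatever their labels, and infer a tree with branch support.

4. He should establish integration separately from ancestry. Each locus should lie within recognizable ryegrass sequence, with individual genomic reads spanning the junctions on both sides. PCR across a junction can settle a doubtful assembly.

5. He should compare the flanks of the loci with one another, since alleles or later duplications can make one insertion look like several.

6. He should report the sequences behind the profile, his cutoffs and the number of candidates remaining after each check.

Loci that pass can be described as endogenous partitivirus-like coat protein sequences. The original search does not need to be repeated.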